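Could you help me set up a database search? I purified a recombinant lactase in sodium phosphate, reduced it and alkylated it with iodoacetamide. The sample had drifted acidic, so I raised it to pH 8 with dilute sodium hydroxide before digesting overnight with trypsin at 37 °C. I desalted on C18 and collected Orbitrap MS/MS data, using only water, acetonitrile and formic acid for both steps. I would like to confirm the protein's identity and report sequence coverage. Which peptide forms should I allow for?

A standard tryptic search will suit these data. The pH adjustment is worth a moment's thought, because the choice of base can change the answer. Trimethylamine, triethylamine and tripropylamine can carry their corresponding aldehydes, even when newly bought or distilled, and these can add 12, 26 or 40 Da to peptide N-termini. With those bases, I would search for the adduct and pretreat the reagent with n-propylamine next time.

You used sodium hydroxide in phosphate buffer, and your desalting and chromatography introduced no trialkylamine either. You need neither those modifications nor the pretreatment, and adding them to the search would only give more opportunities for false matches. Here is how I would proceed.

1. Build a database containing your exact construct, including any tag, along with the expression host's proteins and common contaminants. Add decoys so that you can estimate the error rate.
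2. Specify trypsin with up to two missed cleavages. Start with a precursor tolerance of 10 ppm, and use about 0.02 Da for fragments if they were measured in the Orbitrap.
3. Set carbamidomethylation of cysteine, +57.021 Da, as a fixed modification, since you used iodoacetamide.
4. Allow methionine oxidation, +15.995 Da, and asparagine deamidation, +0.984 Da, as variable modifications. Deamidation is common after a warm overnight digest at pH 8. Also allow for loss of the initiator methionine.
5. Filter to a 1% peptide false discovery rate, and inspect any spectrum that is the only evidence for an important region.
6. Calculate coverage by dividing the number of residues found in at least one accepted peptide by the length of the construct.

Expect some gaps where trypsin produces very short or very long peptides. If several well-matched unique peptides span the lactase, report its identity and coverage as they stand. A second protease can help fill any gap that matters to you.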